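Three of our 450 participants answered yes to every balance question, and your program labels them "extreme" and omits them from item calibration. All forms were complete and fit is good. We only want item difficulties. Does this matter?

No, it doesn't matter, and you can use the item difficulties as they stand.

In a Rasch calibration, the information about which items are harder comes from people who say yes to some and no to others. Someone who says yes to everything is beyond the range of the questions, so their answers cannot separate one item from another. They also have no finite maximum likelihood ability estimate, which is all that "extreme" means here. Leaving them out is standard and doesn't imply anything wrong with their forms.

The remaining 447 participants are plenty for stable difficulties. Three out of 450 is also only 0.7%, far below the 15% commonly used to flag a ceiling effect. There is no need to rerun anything or change any settings.

Keep the three in your dataset and sample description, and explain the difference in numbers with a sentence such as: "Of 450 participants, three (0.7%) had extreme scores and did not contribute to item calibration, which was based on the remaining 447."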